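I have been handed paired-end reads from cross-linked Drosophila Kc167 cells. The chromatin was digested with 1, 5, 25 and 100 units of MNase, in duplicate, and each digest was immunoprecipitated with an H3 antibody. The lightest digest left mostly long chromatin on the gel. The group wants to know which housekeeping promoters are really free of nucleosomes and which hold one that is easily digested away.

Even light digestion cuts a fragile nucleosome internally, so its DNA is already shorter than nucleosome length in my 1-unit sample. A nucleosome-sized window would show an empty promoter. So would an all-size profile, since short fragments may make up only a few percent of that library. I need to give them their own track and their own denominator.

First I will turn off any filters that discard short inserts. I will split each digest into fragments under 140 bp and fragments of 140–200 bp, checking that the boundary sits just below the mononucleosome peak. After pooling duplicates that agree, I will convert each class in each digest to counts per million (CPM) of its own total.

Is there enough depth? Fragment count × 170 / mappable genome size should exceed 240 overall and 1.3 for the short 1-unit fragments. Near that floor, a missing call means little.

My candidates come from the short 1-unit track, and ordinary nucleosomes from the 140–200 bp fragments of all digests pooled. A candidate needs at least five fragments. To exclude ordinary breakdown products, it must also either overlap no ordinary nucleosome or have at least fourfold more short than mononucleosomal CPM at 1 unit.

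Next I test for fading by regressing log2(short CPM + pseudocount) on log2(MNase concentration), with the median of sample medians as pseudocount. I will remove the slopes' GC trend by LOESS, span 0.1, and plot score against rank with both axes scaled to one. The negative tail is fragile, up to where the smoothed curve's slope first drops below one. A promoter qualifies if such a position lies within 200 bp upstream of its start site.

I should then see a short-fragment peak inside the mononucleosomal trough at 1 unit, while at 100 units short fragments should mirror the ordinary array. The H3 pull-down lets me attribute this to histones, but I cannot claim absolute occupancy or tell unwrapped nucleosomes from hexasomes.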